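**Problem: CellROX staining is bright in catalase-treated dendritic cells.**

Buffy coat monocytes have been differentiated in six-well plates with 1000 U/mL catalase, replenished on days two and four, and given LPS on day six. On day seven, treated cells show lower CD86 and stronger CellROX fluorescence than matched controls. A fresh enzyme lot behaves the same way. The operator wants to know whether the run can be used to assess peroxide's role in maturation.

**Likely cause:** Brightness is compatible with working catalase. Days of extracellular scavenging can raise the intracellular signal by half or more, apparently because cells step up oxidant production. Discarding bright runs could discard the explanation for the low CD86.

**Check both compartments:** Judge the enzyme by supernatant H₂O₂, measured with Amplex UltraRed and peroxidase. A drop of only about a third is plausible. Treat CellROX as a separate outcome from the same wells. Remove each condition's unstained background from its median, and express treated cells relative to that donor's control. If medium peroxide fell, keep the run.

**Find what drives the phenotype:** Prepare catalase and control cultures containing vehicle, 10 µM DPI or 20 nM MitoQ, adjusting doses to reduce fluorescence while sparing viability. A rebound in CD86 under catalase implicates raised intracellular oxidants. Imitation or aggravation of the defect suggests oxidant loss.

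**Caution:** This pattern has limited support, so verify it across your donors. These reagents identify neither the oxidant nor its source, and brief treatments or cell-permeable scavengers may behave differently.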